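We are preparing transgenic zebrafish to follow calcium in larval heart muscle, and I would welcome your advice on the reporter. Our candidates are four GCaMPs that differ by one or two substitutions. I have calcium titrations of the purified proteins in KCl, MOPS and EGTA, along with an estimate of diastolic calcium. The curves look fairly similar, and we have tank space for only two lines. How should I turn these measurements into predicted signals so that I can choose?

Each of your curves was produced by calmodulin responding to calcium with no competing divalent ion in the solution. In heart muscle it will also meet around 1 mM free magnesium, which can make a calcium-free GCaMP glow several times more strongly while the top of the curve stays where it was. Even sensors one substitution apart can be affected very unequally. No calculation from your present curves can recover those differences, so I would return to the bench with all four.

Start with the endpoints, which are most likely to change your choice. Using equal protein concentrations at cytosolic pH, measure zero and saturating calcium both without magnesium and with 1 mM free Mg²⁺. Account for binding to EGTA when preparing the solutions. Order the candidates by R, the saturated signal over the calcium-free signal, in magnesium, and check that order at 0.5 and 2 mM.

Also work out M, the factor by which magnesium multiplies each calcium-free signal. Dividing the magnesium-free R by M should reproduce the new R if the baseline alone is affected.

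Then obtain Kd, the Hill coefficient n and the response rates in the magnesium buffer. Apparent affinity may weaken, and speed matters in a beating heart. With your diastolic estimate as c, compute θ = cⁿ/(Kdⁿ + cⁿ), followed by maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Use this to compare candidates, expecting that real amplitudes may be considerably smaller. Look separately at saturated brightness, since your exposures will be short.

Before committing tanks, express the leaders transiently in larval hearts and compare both spontaneous beats and ionomycin responses. Clipped peaks or non-exponential decays can signal saturation. Our knowledge of the magnesium effect rests on a handful of related sensors, and benefits vary between cell types, so make the final choice in the fish.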